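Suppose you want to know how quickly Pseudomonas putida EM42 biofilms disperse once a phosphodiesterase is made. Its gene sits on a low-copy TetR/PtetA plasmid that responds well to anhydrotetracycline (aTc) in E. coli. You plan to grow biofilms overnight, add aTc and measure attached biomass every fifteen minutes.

**Most people would count from aTc addition. Why might that mislead?**

The enzyme could be present throughout. One such cassette, though regulated in E. coli, is virtually always on in an EM42 derivative, even at low copy.

**How can you tell whether yours is?**

Findings vary among labs, and other Tet designs induce in P. putida. Put GFP in your exact cassette and backbone, then compare your strain with and without aTc, subtracting empty-vector background.

**When should you start timing dispersal?**

Proceed if only induced cells glow. Otherwise, try another regulator and retest first.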